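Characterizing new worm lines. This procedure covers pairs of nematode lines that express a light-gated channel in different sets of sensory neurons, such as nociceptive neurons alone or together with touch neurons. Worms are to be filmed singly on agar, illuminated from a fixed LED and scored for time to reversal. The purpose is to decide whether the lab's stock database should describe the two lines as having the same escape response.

The usual approach is to compare mean latencies to brief flashes, which samples only abrupt input and hides trial-to-trial spread. In mouse paw withdrawal, lines that look similar under pulses can differ sharply under slow ramps, with one consistent and the other erratic. For worms, treat the ramp response as unknown until measured.

1. Pilot the peak intensity, ramp duration and rest interval. The mouse settings of 100 ms pulses and 15 s ramps are only a starting point here.
2. Give pulses at several intensities, because these provide thresholds and intensity-latency curves.
3. Give each worm about seven slow ramps, ending the light at reversal and timing automatically. Gradual light synchronizes spiking or other neural responses differently from a flash, so it is a separate test.
4. Plot cumulative latencies for each waveform, since occasional late responses disappear in an average.
5. Calculate each worm's median and coefficient of variation (standard deviation divided by mean). Compare lines by worm, because repeated trials are not independent.
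6. Enter latency and variability for both waveforms in the database, and describe the lines as similar only if both measures agree under both.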